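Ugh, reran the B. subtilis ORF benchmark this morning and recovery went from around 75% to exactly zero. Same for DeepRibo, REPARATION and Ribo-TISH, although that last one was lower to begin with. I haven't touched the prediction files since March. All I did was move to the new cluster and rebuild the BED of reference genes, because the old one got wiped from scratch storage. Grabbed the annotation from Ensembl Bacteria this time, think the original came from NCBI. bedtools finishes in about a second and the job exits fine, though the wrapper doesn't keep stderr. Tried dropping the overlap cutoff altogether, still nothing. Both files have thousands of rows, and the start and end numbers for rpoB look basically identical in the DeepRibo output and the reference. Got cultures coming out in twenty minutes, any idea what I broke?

Almost certainly the chromosome names no longer match. For B. subtilis 168, NCBI RefSeq uses NC_000964.3, while Ensembl Bacteria usually calls it Chromosome. bedtools only compares intervals with identical names in column one, so every tool scores zero and the job still exits normally. Any naming warning would have vanished with stderr.

Run `cut -f1 ref.bed | sort -u`, then do the same on a prediction BED. If they differ and each has just one name, run `awk 'BEGIN{FS=OFS="\t"} {$1="NC_000964.3"; print}' ref.bed > ref.fixed.bed`, substituting whatever name your predictions use. The matching rpoB coordinates suggest the same assembly, so renaming should be enough. If the names already agree, look at a few rows with `cat -A` for hidden characters, and check that column six holds + or -, since Ensembl BioMart exports use 1 and -1, which breaks a stranded intersect.

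Put your overlap cutoff back and you should be near 75% again, with Ribo-TISH lower as before. A small shift is expected because the annotations differ, so rebuild from the original NCBI version if you need to reproduce March exactly.

Once the cultures are dealt with, check that you subtracted one from the GFF starts when making the BED, have the wrapper save stderr, and keep the reference somewhere other than scratch.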